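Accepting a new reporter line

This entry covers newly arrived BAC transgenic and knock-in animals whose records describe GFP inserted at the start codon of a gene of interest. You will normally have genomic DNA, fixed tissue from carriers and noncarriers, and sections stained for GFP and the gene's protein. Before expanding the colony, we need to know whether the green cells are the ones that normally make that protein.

1. Compare antibody staining in carriers and noncarriers in single confocal planes before counting. Reporters can retain native residues that the antibody binds, guaranteeing overlap even in the wrong cells. A nuclear protein appearing in the cytoplasm and tracing GFP is a warning. Raise the gain too, since endogenous staining may be much dimmer.

2. Amplify and sequence from the 5′ untranslated region into GFP, because records can omit retained codons. Translate the junction and compare it with the immunogen.

3. Express any fusion in cells lacking the protein and stain them, with plain GFP as a control. Staining that follows only the fusion shows recognition, which disqualifies overlap as evidence.

4. In that case, pair an independent cell-type marker with the native protein in noncarriers and with GFP in age-matched carriers. Divide double positives by protein-positive or GFP-positive cells for composition, and by marker-positive cells for coverage. Include an age when expression changes, since a faithful reporter should follow. Agreement supports fidelity at the population level only.

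5. If the reporter lacks the epitopes and staining matches noncarriers, count overlap normally, because the signals are independent.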